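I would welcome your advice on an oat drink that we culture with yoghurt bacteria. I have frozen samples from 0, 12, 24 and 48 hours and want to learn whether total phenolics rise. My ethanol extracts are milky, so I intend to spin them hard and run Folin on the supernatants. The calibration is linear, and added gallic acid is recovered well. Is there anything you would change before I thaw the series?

I would move the removal of solids to the end, after the colour has developed. Particles can retain reactive material even after ultrasonic extraction, and it probably contributes colour if it is allowed to meet the reagent. Clearing a cloudy extract first can cost around a fifth to a third of its Folin value, and a hard spin can lose at least as much as a filter.

That share may shift during fermentation, which would distort your trend and defeat any fixed correction. Your spike cannot reveal the problem because dissolved gallic acid stays in the supernatant.

Here is how I would run the series.

1. Mix each thawed sample and sonicate one volume with four volumes of ethanol for 30 minutes.
2. Resuspend the fine solids every time you dilute or pipette.
3. Take the milky aliquot through the entire Folin reaction, including carbonate and incubation. Start tubes at intervals, since filtering can be slow.
4. Push each finished mixture through 0.22 μm Nylon 66 and read promptly at 760 nm. Handle standards and reagent blanks the same way.
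5. Obtain gallic acid equivalents from dilution factor × (blank-corrected absorbance − intercept)/slope, counting the fivefold extraction dilution.

Support for this approach is narrow and comes from juice, so verify it on oats. Split at least the 0-hour and 48-hour extracts, clarify one half before reaction and the other afterwards, and express the shortfall as 100 × (1 − before/after). Also read reacted standards with and without filtration to detect colour binding, run a filtered sample blank lacking Folin reagent, and check that two dilutions agree.

If the shortfall is negligible throughout, your original plan is fine. In either case, Folin detects other reductants too, so do not assume that all the extra signal is phenolic.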